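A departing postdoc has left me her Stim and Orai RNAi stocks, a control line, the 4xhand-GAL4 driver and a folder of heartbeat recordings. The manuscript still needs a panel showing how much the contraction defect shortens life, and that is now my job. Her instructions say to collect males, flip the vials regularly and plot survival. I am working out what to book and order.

First I should ask where else this driver acts. The hand gene is expressed in the wing hearts, and both knockdowns can leave wings blistered or torn, probably for that reason. Such flies may end up glued to food or vial walls while controls walk free. Simply flipping vials could give me about 2.5 times the deficit I am after.

So I need spring scissors and the CO₂ station on every eclosion day. I'll note wing damage, then cut both wings near the hinge on every male, however he looks and whichever cross he came from. Controls must get the same cut and the same time asleep.

I'll book space at 25 °C for three independent cohorts of about 30 per genotype, ten per vial at most, scored and flipped every three days. The panel will show each cohort's wingless control median minus its wingless knockdown median, from Kaplan–Meier curves.

I must also order tinC-GAL4, which spares wings and should give a comparable gap. Trapping is unproven and the multiplier is rough, so I'll keep winged groups and log stuck flies.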